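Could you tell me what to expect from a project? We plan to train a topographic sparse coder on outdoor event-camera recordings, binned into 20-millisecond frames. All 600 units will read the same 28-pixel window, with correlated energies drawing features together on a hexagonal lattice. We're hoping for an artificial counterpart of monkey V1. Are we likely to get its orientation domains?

You may well see them on the lattice, but position there is earned by correlation, with no fixed link to position on the sensor. Gathering like with like can make a patchwork even from features whose actual locations are jumbled.

Two remote lattice patches could thus encode crossing edges at the same pixels. Monkey V1 is smoothly retinotopic, so calling those patches its counterpart would claim too much. Standard topographic ICA looks orderly on its grid and salt-and-pepper in the image. I suspect yours will too, though event data could behave differently.

To find out, make the orientation map in sensor coordinates. Put each well-fitted unit at its Gabor center, and don't smooth. Test whether similar orientations bunch more than in 10,000 matched random layouts, and more than after shuffling orientations among centers. Confirm that the test detects synthetic domains with 600 units in your window, and claim monkey-like domains only if yours appear in this map.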